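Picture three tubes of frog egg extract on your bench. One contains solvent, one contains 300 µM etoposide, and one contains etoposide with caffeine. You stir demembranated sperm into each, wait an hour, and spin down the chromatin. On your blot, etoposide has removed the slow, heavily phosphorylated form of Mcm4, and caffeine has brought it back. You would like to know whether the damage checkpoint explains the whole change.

The Mcm4 shift records a contest between the kinase Cdc7 and the phosphatase PP1, and Cdc7 normally wins even when the checkpoint recruits extra PP1. Why did it lose here?

Look at your pipetting order. The drug was waiting as the sperm decondensed, so it trapped the topoisomerase II that rushes onto that chromatin. Such nuclei stay small and bind less Cdc7, with or without a checkpoint. Your lost shift probably needed both this shortage and the extra phosphatase. Caffeine shows that the checkpoint was necessary, but cannot show that it was sufficient.

So start with the sperm, incubate at 23 °C, and add etoposide at about 30 minutes, once you can see formed nuclei. Run additions at 0 and 15 minutes alongside, each with and without 5 mM caffeine, and harvest together. Measure nuclear size, confirm checkpoint activation, and blot for topoisomerase II, Cdc7, Mcm4 and PP1. If caffeine restores Mcm4 while Cdc7 stays low, report two effects. Laboratories have had mixed results here, so let that comparison decide for your extract.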